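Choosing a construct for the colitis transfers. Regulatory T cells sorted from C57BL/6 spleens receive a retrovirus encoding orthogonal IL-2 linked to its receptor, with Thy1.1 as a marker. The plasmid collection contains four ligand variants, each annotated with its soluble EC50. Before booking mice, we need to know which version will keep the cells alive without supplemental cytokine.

1. Clone all four, including the weakest selective variant. Tethering can reverse the soluble ranking, leaving the strongest ligand near the starved baseline despite its high local concentration.

2. Pair each with glycine-serine and CD25-derived linkers that bridge the modeled gap. A single linker can hide a good ligand.

3. Remove IL-2 and stain for phospho-STAT5 at 15–18 hours after transduction and on day three, beside starved and fed wells. Examine Thy1.1-negative neighbors too, to catch bystander activation.

4. Select on the day-five Thy1.1-positive fraction divided by the day-one fraction during withdrawal, backed by Bcl-2 and dye dilution. Brief signaling may not sustain cells.

5. For failures, check Socs2, Cish, transgene RNA, and surface versus total fusion protein. These help separate feedback from an upstream block before anyone increases affinity.

6. Before transfer, verify responses to native gamma-chain cytokines and confine expression to Tregs, since autoreactive conventional cells would benefit too.

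Support for the reversal is limited and identifies no ideal affinity, so follow your measured enrichment.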